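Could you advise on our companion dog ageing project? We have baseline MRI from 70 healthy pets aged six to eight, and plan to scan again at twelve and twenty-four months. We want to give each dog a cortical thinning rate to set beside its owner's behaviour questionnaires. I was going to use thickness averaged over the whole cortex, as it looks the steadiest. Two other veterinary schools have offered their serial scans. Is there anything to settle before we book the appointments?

Settle the schedule first, because it will matter more than your choice of measure. The error variance of a slope is E/T, where E is the error variance of one scan and T is the sum of squared deviations of scan times from their mean. Years 0, 1 and 2 give T = 2. Years 0, 2 and 4 give T = 8 for the same number of anaesthetics.

A steady measure is also not necessarily good at separating dogs. In healthy adult people, whole-cortex averaging reduces true slope variance roughly as much as error, so the mean performs like a typical region or a little better. I cannot promise the same in dogs. Here is how to find out, for the mean and every region.

1. Process each dog's scans together, using a longitudinal pipeline suited to canine brains.
2. Search the offered archives for similar dogs scanned at least four times across more than four years. Adjust for nonlinear age trends, sex and scanner, then fit slopes in percent per year. Their variance is S. Residual noise raises it somewhat, and losing frail dogs lowers it. Two-year slopes are likely to be too noisy to substitute.
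3. Obtain rescans taken days to weeks apart, and halve the variance of the paired percentage differences to get E. Two scans under one anaesthetic can share errors, making E too small.
4. Compute reliability, S/(S + E/T), for each feasible schedule. The order of the measures depends only on S/E, so look at both numbers.
5. Swap the cohorts supplying S and E, and distrust any winner that appears only once. For dogs with three or more scans, compare squared slope standard errors with E/T.

This assumes linear thinning and independent errors between visits. If the archives lack long series, report your reliabilities as provisional.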